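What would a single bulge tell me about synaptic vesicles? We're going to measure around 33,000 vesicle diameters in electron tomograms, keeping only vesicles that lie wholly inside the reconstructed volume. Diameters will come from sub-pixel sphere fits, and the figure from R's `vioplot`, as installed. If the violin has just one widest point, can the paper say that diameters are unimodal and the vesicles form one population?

Best answer: Many readers will ask about vesicles cut off-centre, but measuring only complete ones in three dimensions answers that. The weaker link is treating the shape of a fitted outline as the shape of the data. Every smoother has a limited resolution, and structure finer than that is lost without any sign that it was there.

Two overlapping size classes of vesicle are just such structure. The mistake would run towards simplicity, and you would publish one class where your own measurements held evidence of two.

For default `vioplot`, this is a real limitation. Two equal groups about 2.5 within-group standard deviations (SD) apart can appear as one bulge in a sample as large as yours, while the dip test and other density plots pick them up. Too much smoothing is the probable explanation. Neither of your claims follows from that violin.

Apply `diptest::dip.test(x)`, and take a small p-value as evidence against one mode. Redraw with `DataVisualizations::MDplot`, and overlay a Gaussian centred on the median with SD equal to IQR/1.349. Shoulders or a flat top would suggest a mixture without proving it.

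Drop "one population" in any case, because equal Gaussian groups closer than 2 SD have only one mode. If the checks are all negative, say "no evidence of multimodality", name the functions, and state what separation they detect in simulated samples of 33,000.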